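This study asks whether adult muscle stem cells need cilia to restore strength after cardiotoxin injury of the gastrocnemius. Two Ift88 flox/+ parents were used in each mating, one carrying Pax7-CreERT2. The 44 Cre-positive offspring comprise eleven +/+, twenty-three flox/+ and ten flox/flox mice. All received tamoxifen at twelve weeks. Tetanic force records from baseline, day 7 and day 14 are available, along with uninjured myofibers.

Muscle stem cells left with one Ift88 allele can have fewer cilia and regenerate muscle less well than those with two. We will therefore treat flox/+ animals as a partial-loss group. Counting them as controls would lower the reference mean and understate the knockout effect.

The primary contrast will be flox/flox against +/+, with force expressed as a percentage of each animal's baseline. We will report differences and confidence intervals for both days.

Because the heterozygote deficit is poorly established, a secondary analysis will estimate it as h = (wild type − heterozygote)/(wild type − knockout). No outcome of that analysis will lead to merging groups. Merging would roughly triple our controls, yet would reduce power once h exceeded about 0.3, a deficit this sample could easily miss.

Ciliation will be scored on about 20 fibers per mouse in at least four mice per genotype. A PAX7-positive cell will count as ciliated only if a detyrosinated tubulin shaft extends from its FOP-positive base. Each mouse will contribute one percentage.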